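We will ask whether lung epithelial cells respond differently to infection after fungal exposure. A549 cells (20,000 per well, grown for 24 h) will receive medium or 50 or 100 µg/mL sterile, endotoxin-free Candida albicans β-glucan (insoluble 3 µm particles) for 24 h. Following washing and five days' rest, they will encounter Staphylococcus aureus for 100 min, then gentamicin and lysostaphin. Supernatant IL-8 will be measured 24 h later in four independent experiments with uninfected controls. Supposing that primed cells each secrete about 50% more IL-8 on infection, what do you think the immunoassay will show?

Supernatant IL-8 reflects both secretion per cell and cell number, so the main question is whether β-glucan could leave fewer or less healthy cells at infection. Cancelling a 50% increase would require primed wells to hold a third fewer functioning cells.

That is unlikely here. Insoluble, endotoxin-free β-glucan is not expected to be appreciably toxic to A549 cells at these doses, and exposure lasts only a day before washing. These cells also double roughly daily and have a week between seeding and infection. Unchecked, 20,000 cells would become roughly two million, well beyond the capacity of a typical assay well. All groups should therefore reach a similar confluent density, with five days to make up any modest early loss or delay. The uninfected controls will reveal any lingering IL-8 release caused by the particles alone.

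The per-cell increase should thus carry through to the supernatant. The immunoassay should show roughly 1.5 times as much IL-8 in primed, infected wells as in unprimed, infected wells, with some scatter across the four experiments.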